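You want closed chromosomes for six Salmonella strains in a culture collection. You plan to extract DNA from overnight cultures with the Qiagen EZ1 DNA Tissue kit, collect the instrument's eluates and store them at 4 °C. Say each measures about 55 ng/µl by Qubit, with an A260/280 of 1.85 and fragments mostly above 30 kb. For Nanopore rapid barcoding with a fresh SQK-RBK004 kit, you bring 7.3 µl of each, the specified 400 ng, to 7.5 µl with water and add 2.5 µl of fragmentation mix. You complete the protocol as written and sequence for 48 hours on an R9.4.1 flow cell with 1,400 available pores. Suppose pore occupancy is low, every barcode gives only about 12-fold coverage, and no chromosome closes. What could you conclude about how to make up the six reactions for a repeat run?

Twelvefold coverage of six genomes of roughly 4.8 Mb is only about 350 Mb, a very poor return from 1,400 pores. At that depth I do not need difficult repeats to explain the open chromosomes. The flow cell began healthy and the kit was fresh, while low occupancy suggests that few molecules with working adapters reached the pores. Uniformly low coverage points to something all six preparations shared.

Too little DNA seems unlikely, because Qubit measures double-stranded DNA fairly specifically and each reaction received the specified mass. Fragments above 30 kb rule out serious degradation during storage. A loading or adapter attachment mistake remains possible in a single run, although I have no sign of one.

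What else went in with the 400 ng? I added 7.3 µl of eluate to a 10 µl reaction, so the transposase worked in 73% eluate, with almost no dilution by water. That is harmless if the DNA is in clean, dilute Tris. Mine came straight from an automated extraction using chaotropic salts, magnetic particles and alcohol washes, any of which can carry over. Neither Qubit nor an A260/280 of 1.85 excludes them. If the transposase was inhibited, few molecules would acquire the barcoded ends needed for adapter attachment, and the later bead cleanup could not repair that. I would get idle pores and low yield in every barcode, as described.

I therefore cannot conclude that the reactions need more DNA, and concentrating the eluates by evaporation could make matters worse. Using less eluate would dilute an inhibitor but also sacrifice input. Carryover is my leading explanation, though this run does not prove it. I would bead-purify all six extracts, elute in a small volume of 10 mM Tris, and remeasure them to make up 400 ng in 7.5 µl. Before committing another 48 hours, I would compare cleaned and untreated DNA from one strain under separate barcodes in a short run, expecting substantially more reads from the cleaned portion.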